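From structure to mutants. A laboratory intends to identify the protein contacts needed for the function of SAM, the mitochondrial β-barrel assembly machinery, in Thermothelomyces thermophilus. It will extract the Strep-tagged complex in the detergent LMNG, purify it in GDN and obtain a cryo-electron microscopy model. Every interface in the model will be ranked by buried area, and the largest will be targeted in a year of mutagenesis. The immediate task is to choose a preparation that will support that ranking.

A structure records contacts made during purification alongside those made in the cell. T. thermophilus SAM forms artificial dimers in ordinary detergent buffers, so ranking by buried area could direct months of work toward an artificial interface. Early arginine shifts this complex toward single copies, and its presence from extraction through affinity elution is the essential feature of the following procedure.

Work at 4 °C, and confirm buffer pH after dissolving the arginine.

1. Suspend membranes at about 10 mg/mL protein in 200 mM arginine, 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol and protease inhibitors. Extract for 1.5 hours with 2% LMNG. Extraction for 17.5 hours with 2% GDN also works.
2. Remove insoluble material and load Strep-Tactin resin. Wash with 200 mM arginine, 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.02% GDN.
3. Release the complex with 2.5 mM desthiobiotin in that wash buffer.
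4. Perform size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, with arginine optional. Bring the protein to about 5–6 mg/mL.
5. Examine the concentrate by SDS-PAGE for every subunit and by blue-native PAGE, which resolves whole complexes, for residual dimer.

A student might ask, "How much can I count on this, and what if I still get pairs?"

You can count on enrichment for this species' complete complex in these detergents, though some dimer may survive. The benefit is not established for isolated Sam50, other species or other detergents. If pairs come back after size exclusion, first try carrying arginine all the way through, and judge the result on another native gel. If they persist, purify portions of one membrane batch with no additive, 200 mM arginine or 200 mM extra NaCl at equal pH, and compare them side by side. Use an additive that helps, or try another detergent or lipid nanodiscs if neither does. Once intact single complexes dominate, solve their structure and choose mutations from the interfaces within one complex.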